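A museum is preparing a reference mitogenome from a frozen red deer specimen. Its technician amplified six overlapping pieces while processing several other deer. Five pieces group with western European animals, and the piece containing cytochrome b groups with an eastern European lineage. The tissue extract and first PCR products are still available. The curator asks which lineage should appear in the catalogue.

Amplify both the eastern piece and at least one western piece afresh from the tissue extract before cataloguing anything.

**Question 1. Why retest a piece when five already agree?**

Mitochondrial DNA does not recombine, so the assembly probably combines two deer. The single piece is usually at fault, but five can be misplaced together. In that event, repeating only cytochrome b would confirm its variants and leave the wrong lineage unchallenged.

**Question 2. What should be read, and why are the stored products unsuitable?**

Read the eastern piece from end to end, including overlaps, and lineage-distinguishing positions in the western one. Cover all six if DNA is plentiful. Stored products would still contain any swapped material.

**Question 3. How do the results determine the entry?**

Two western results mean replacing the whole cytochrome b piece. Two eastern results mean sequencing the entire genome again. A continuing split requires investigating contamination or nuclear copies. Enter the lineage once expected markers and raw overlaps agree, and examine the other deer for the opposite exchange.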